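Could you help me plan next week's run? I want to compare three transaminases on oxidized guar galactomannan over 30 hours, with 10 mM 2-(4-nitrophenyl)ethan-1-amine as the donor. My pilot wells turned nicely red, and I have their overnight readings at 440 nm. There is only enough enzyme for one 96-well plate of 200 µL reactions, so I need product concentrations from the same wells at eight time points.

Seal the plate with optically clear adhesive PCR film and, after a baseline reading, shake it upside down at 37 °C and 600 rpm. Your red color is a precipitate. Suspended, it is only semi-quantitative, but on the adhesive it forms a transparent, measurable layer.

At each time point, turn the plate upright, read through the film at 440 nm, and invert it again. Never change the film, because it holds your accumulated signal. Convert blank-corrected readings using identically handled 0.1–1.0 mM pyruvate standards reacted to completion, and stay within that range.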